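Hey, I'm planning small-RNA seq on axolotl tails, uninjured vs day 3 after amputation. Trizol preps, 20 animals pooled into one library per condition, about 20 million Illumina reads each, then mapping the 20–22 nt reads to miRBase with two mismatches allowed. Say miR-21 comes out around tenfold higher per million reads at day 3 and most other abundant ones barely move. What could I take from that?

You could take it that miR-21 is strongly enriched in day-3 tail tissue and is a good candidate for a role in the injury response. One library per condition gives you no estimate of biological variance, but pooling 20 animals averages out much of it. With equal contributions, a lone outlier would need a rise of roughly 180-fold to produce your result. Counting noise is negligible for an abundant miRNA at that depth, and the other abundant ones holding steady argues against a normalisation artefact. Ligation bias and mapping rules apply to both libraries, so they largely cancel. In situ hybridisation would then show which cells account for the rise.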